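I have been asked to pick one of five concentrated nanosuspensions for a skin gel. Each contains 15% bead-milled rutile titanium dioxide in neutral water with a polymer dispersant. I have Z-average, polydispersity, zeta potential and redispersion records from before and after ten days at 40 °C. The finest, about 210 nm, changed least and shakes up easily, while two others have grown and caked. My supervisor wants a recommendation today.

My first thought is whether a steady size reading could be hiding anything. It can with milled crystals that dissolve appreciably in their vehicle. The finest particles go into solution and feed a few long needles, especially when warm, and light scattering can miss those. With such a material, I would need microscopy before ranking, and I would be wary of the smallest batch.

That process needs dissolved material to travel between crystals, though. These particles are rutile, which is effectively insoluble in neutral water, including at 40 °C. There is no meaningful supply from which needles could grow, so fine milling carries no such penalty here.

What can go wrong is aggregation and caking, and the records I have address exactly those. The two batches that grew and caked are out. I will compare the other three in the usual way, on size drift, polydispersity, charge and redispersion, which favours the 210 nm batch. I am recommending it today, with the normal repeat preparation and a check in the gel to follow.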